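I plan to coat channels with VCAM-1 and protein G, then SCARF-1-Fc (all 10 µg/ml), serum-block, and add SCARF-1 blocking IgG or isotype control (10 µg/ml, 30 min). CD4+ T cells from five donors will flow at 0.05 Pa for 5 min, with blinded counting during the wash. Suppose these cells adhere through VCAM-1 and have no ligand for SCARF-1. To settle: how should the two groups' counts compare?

Let's build the surface layer by layer and ask what else each addition does. VCAM-1 and protein G share the plastic, but at equal mass concentrations we should get a useful amount of both. Protein G captures SCARF-1-Fc, and serum fills the gaps while adding some adhesive proteins and IgG. Up to this point, the two groups are identical.

Next come the antibodies. Any free protein G can capture them, and some exchange with SCARF-1-Fc is possible. Could that create a new foothold? We would need a sizeable fraction of the cells to bind immobilised IgG, but resting CD4+ T cells carry few Fc receptors, and protein G should capture both matched antibodies similarly. Losing a little SCARF-1 costs us nothing, because these cells have no ligand for it.

The one asymmetric step is that the blocking antibody also binds SCARF-1 itself. Could that extra bulk hide neighbouring VCAM-1? An IgG spans roughly 10 to 15 nm, so it could shield an occasional close neighbour. To shift our counts, though, it would have to obscure a substantial share of the accessible VCAM-1. Here it binds a separate molecule tethered through protein G, while VCAM-1 is an elongated protein with its main integrin site at the tip. Each cell also samples many molecules, and at a gentle 0.05 Pa it needs few bonds to hold. Losing a few sites is therefore unlikely to matter. The flow and wash then treat both groups alike.

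We should expect about the same counts with blocking antibody and isotype control, with a ratio near one within each donor. Both groups should show clear VCAM-1-mediated adhesion, and although donors may differ in absolute numbers, there should be no consistent reduction with the SCARF-1 antibody.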